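Pink colonies of Deinococcus can grow from soil that has received a supposedly sterilising dose of radiation. A few cells endure in the dry material and may multiply when water returns, swelling counts that are attributed to an added bacterium.

A mutation can fall short too. The classic change used to block a stress messenger's binding site on E. coli RNA polymerase has milder effects than wrecking the pocket itself, possibly because some binding survives. Each experiment is misread when "treated" is taken to mean "none left".

**Exercise**

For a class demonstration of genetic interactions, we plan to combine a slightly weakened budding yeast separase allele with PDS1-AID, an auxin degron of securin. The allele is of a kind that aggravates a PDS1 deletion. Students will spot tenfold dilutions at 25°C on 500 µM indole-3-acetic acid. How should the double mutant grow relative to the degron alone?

**Solution**

Borrowing the deletion's answer assumes that auxin clears all the securin, as radiation was supposed to clear the soil and mutation the binding site. In fact, 10–20% can persist. Its effect is a special property of securin, which both promotes and blocks separase action. A small supply probably covers promotion alone, so anaphase comes early, although deletion delays it. Students told to expect a sicker double mutant might reject a correct result as a strain mix-up.

Expect better growth, because weakening separase relieves cells that have too much of its activity. Since degrons vary in tightness, confirm this before writing the answer key. Spot the degron strain with centromeric wild-type ESP1 and with empty vector, on plates with and without auxin. The prediction stands if the vector control grows feebly on auxin and the extra ESP1 makes it worse.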